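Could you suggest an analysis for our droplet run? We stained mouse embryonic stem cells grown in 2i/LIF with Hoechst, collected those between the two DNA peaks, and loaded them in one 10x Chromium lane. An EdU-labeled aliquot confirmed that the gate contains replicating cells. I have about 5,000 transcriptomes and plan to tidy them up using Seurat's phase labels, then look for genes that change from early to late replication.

Do not filter on those labels, because you could lose most of your correctly sorted cells. Seurat assigns G1 whenever both scores are negative. Independent, zero-centered scores would put a quarter there, but control genes are only coarsely matched, and more than half can land there. Expect the few S calls to lean early and the G2/M calls to lean late. Evidence for exact proportions is thin, so tabulate your own.

Your droplets provide no paired DNA, and progression markers transfer poorly between cell systems, so build a plate reference from the same culture.

1. Separate DNA and RNA from individual S-phase cells and G1 controls, and sequence both, allowing about four million DNA reads per cell.
2. Correct 40–80 kb bin counts against G1 and call replication with a two-state hidden Markov model. Omit X, abnormal chromosomes and blacklisted regions.
3. Retain cells with 10–90% of bins replicated.
4. Fit log expression against that percentage with generalized additive models, selecting expressed genes at a 5% false discovery rate.
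5. Confirm that a diffusion map of those genes tracks replication. Then order the droplet cells using the same genes, checking that Plk1 rises.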